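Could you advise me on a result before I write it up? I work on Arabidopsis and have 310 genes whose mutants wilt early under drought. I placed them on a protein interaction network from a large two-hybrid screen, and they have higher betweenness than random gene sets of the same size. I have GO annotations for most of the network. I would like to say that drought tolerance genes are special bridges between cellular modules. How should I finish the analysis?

Genes sharing a phenotype tend to share functions, and functions occupy different parts of a network. Your list is probably rich in hormone signalling and transcriptional regulation, which may bridge modules whatever their relevance to drought. A large systematic screen preserves that biology, and controls with equal degree can still perform quite different jobs.

I would ask whether your genes stand out among functionally equivalent sets. Keep annotated network genes and select a few dozen broad process terms, dropping annotations assigned electronically or from interactions. Remove drought and related stress genes from your control pool.

Pick a random set as large as your remaining list. Score it by Σ(your count − its count)² across terms. You cannot fill each term's quota independently, because genes have overlapping annotations. Instead, keep trying random replacements, accepting those that lower the score, until it levels off. Allow up to 100,000 attempts.

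Generate 1,000 sets independently, and see how often their betweenness quartiles reach yours. Report this beside your original comparison. Support for this approach comes mostly from human data, so verify that your sets match well, differ from each other and give similar answers with finer terms. Call the bridges distinctive only if the excess remains.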